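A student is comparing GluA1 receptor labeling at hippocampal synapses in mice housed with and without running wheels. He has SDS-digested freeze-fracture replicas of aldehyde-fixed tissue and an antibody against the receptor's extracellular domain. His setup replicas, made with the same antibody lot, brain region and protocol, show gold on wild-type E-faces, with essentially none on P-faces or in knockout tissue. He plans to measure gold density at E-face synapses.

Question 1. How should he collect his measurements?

He should count on the exoplasmic face (E-face), just as he intends. First, he should label replicas from both housing groups together and code them so that he is blind to group. Next, he should sample dendrites systematically and outline the clusters of intramembrane particles that mark excitatory postsynaptic sites, using the same criteria throughout. He then counts the gold at each site, divides by its area and subtracts the background density from identically processed knockout tissue. Finally, he should average within each mouse and compare the groups with the animal as the unit.

Question 2. When would choosing a face from the immunogen go wrong, and why is he safe?

It goes wrong when an antibody's labeling in fixed tissue departs from the prediction and nobody examines the other face. The Kv4.2 monoclonal K57/1 was raised against an extracellular loop but specifically labels the protoplasmic face (P-face) in aldehyde-fixed rodent brain. Searching only E-faces would miss nearly all of its signal. The evidence is qualitative, and it does not show that other extracellular antibodies do the same.

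This student's setup replicas already settle the matter. Both faces were examined with his antibody in his preparation, the gold lay on the predicted face, and it depended on GluA1. He has no mismatch to investigate and needs no further pilot.

Question 3. What would give him a reason to revisit the choice?

A different antibody or preparation would, because the labeled side is established for a particular combination of the two. He would then inspect both faces again. If gold appeared on the unexpected face, he would compare it with an antibody against an intracellular region, a second labeling technique and knockout tissue before calling it background. Nothing has changed in the running wheel experiment, so he can begin his E-face counts.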